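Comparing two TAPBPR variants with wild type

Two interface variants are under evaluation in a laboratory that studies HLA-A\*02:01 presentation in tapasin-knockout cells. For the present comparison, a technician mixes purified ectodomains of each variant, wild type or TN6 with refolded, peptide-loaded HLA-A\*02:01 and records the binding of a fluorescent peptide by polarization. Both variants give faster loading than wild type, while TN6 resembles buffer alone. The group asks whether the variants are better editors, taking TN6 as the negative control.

TN6 is an appropriate negative control here, and the ordinary kinetic analysis applies. The mutant becomes misleading when it is overexpressed in tapasin-knockout cells with its native transmembrane domain and tail. In that setting it restores surface HLA-A\*02:01, probably by chaperoning newly made molecules, and an anchor that permits surface delivery is needed to make rescue sensitive to the mutation. These reactions, however, contain purified ectodomains and MHC-I that is already folded. There are no nascent chains to assist and no anchor to replace.

The comparison proceeds as follows.

1. Inspect the buffer control. The placeholder peptide should be moderately stable, so that little exchange occurs without a catalyst but TAPBPR can still displace it.
2. Record time courses at several concentrations of each ectodomain. Hold the MHC-I concentration, fluorescent peptide concentration and temperature constant, and include TN6 at matching concentrations.
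3. Fit each rising trace to P(t) = P₀ + A(1 − exp(−kt)), where P₀ is the starting polarization, A is the amplitude and k is the apparent rate. Check that the residuals show no systematic trend. Report an essentially flat trace as showing no detectable exchange instead of forcing a fit.
4. Plot k against TAPBPR concentration and fit a line over the linear range.
5. Divide each variant's slope by the wild-type slope, using independent repeats to estimate uncertainty.

The slope comparison matters most, since reactions with very different rates can finish at the same polarization. A ratio reliably above one identifies a better exchange catalyst for this allotype and peptide pair.

The agreement between TN6 and buffer can be taken at face value. It supports the conclusion that accelerated loading depends on the normal interface with folded MHC-I, and the group needs no additional cellular construct to report that finding.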